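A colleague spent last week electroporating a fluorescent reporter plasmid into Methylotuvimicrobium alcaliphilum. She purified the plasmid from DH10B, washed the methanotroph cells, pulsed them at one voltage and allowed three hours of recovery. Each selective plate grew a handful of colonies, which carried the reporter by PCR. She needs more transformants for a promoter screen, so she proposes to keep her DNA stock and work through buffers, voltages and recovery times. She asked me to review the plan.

Her plan is sound. Tuning the pulse can be wasted effort in this species when the plasmid comes from E. coli lacking Dcm methylation, such as BL21, or lacking both Dam and Dcm, such as JM110. That DNA may give no colonies at all, possibly because the recipient cuts unprotected sites. Her stock came from DH10B, which is Dam⁺ Dcm⁺, so it already carries both marks. She can keep it and optimize as proposed.

1. She should divide the stock into aliquots and use the same mass of DNA in every cuvette, so that differences reflect the conditions being tested.
2. Each session should include a known replicating vector, also prepared from DH10B, and cells pulsed without DNA. The first shows whether that day's cells can be transformed, and the second shows whether selection holds. If only the known vector works, she should inspect the reporter and its preparation.
3. She should compare wash buffers, then voltages, then recovery times. Overnight recovery without antibiotic is a reasonable first guess, to be tested against her present three hours and a longer period.
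4. She should run each comparison about three times and calculate efficiency as colonies / (micrograms of DNA × fraction plated). With counts as low as hers, a single good plate could easily be chance.
5. She should continue confirming colonies by PCR, particularly from the condition she intends to adopt.

Settings developed for a laboratory-evolved strain may perform differently in her cells, so her own measured efficiency should decide how many cuvettes the screen needs. I told her to start the buffer comparison with the DNA she has.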